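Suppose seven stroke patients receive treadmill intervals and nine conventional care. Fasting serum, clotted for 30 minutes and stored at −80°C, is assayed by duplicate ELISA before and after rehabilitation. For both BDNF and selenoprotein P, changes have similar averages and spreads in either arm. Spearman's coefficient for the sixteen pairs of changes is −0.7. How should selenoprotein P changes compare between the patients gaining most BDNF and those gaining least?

Let's first ask whether pooling could have manufactured this correlation. That would require the arms to form separated clouds, with one gaining more BDNF and less selenoprotein P. Our arms have similar averages and spreads for both changes, so their separation can contribute very little to a coefficient of −0.7. The relationship must lie mainly among patients within the arms.

Next we ask whether subtracting baseline really cancels handling effects. Serum BDNF comes largely from platelets during clotting, and release may be incomplete at 30 minutes. However, we use the same clotting time at both visits, and selenoprotein P comes mainly from the liver. To create this pattern, handling would have to push the two proteins substantially in opposite directions in the same samples. Variable platelet release is much more likely to add noise and weaken the association.

We should therefore expect the patients gaining most BDNF to have generally lower selenoprotein P changes, meaning larger falls or smaller rises, than those gaining least. The coefficient alone cannot tell us whether levels actually fell or by how much. With sixteen patients its strength is approximate, and it does not show that either protein controls the other or that treadmill training caused the relationship.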